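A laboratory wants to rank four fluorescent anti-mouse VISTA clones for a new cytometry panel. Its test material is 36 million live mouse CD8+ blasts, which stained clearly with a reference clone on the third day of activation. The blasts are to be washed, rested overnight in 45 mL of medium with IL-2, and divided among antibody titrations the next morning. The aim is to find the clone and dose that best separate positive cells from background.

Start from what produces the signal. Measured fluorescence is roughly background plus the product of three terms: VISTA molecules per cell, the fraction bound by antibody, and brightness per bound antibody. A titration compares the last two terms. If the first approaches zero, every clone reads as background, however good it is.

That first term depends on recent culture density. Activated mouse CD8+ cells can express VISTA for over two weeks, yet they lose it from the surface within a day of reseeding below about 3 × 10⁶/mL. Dense cultures hold it for at least three days. The proposed rest gives 36 million divided by 45 mL, or 0.8 × 10⁶/mL, so it would probably remove the antigen. The procedure follows from this constraint.

1. Concentration is count divided by volume, so the largest allowable volume in mL is the live count divided by 3 × 10⁶. Here that is **12 mL**. Recalculate after every wash or split.
2. Either contact or soluble factors could be responsible, so preserve cells per area as well. This equals concentration times volume divided by growth area. Putting 200 µL in each flat-bottom well of a 96-well plate gives about 2 × 10⁶/cm².
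3. Crowded blasts consume medium quickly, and topping up would dilute them. Watch color and viability, and replace part of the medium at constant volume.
4. Loss can begin within hours, so distribute cells into the titrations only when ready to stain.
5. Confirm that antigen remains by staining separate aliquots with the reference clone and its isotype control before and after the rest.

The threshold rests on one laboratory's work, and the volume, area and feeding advice is extrapolated. Check it in your vessel at 0.5, 1, 2, 3 and 5 × 10⁶/mL, staining before seeding, at 24 hours and at the intended harvest. Adopt the lowest density that maintains both signal and viability.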